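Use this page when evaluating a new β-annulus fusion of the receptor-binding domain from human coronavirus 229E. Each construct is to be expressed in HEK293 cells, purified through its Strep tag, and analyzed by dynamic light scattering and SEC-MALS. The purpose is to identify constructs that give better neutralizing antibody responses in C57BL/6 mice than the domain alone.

1. Admit every pure, soluble, correctly folded fusion, noting its size but requiring no particles. With one viral receptor-binding domain, this peptide markedly improves mouse responses despite a mainly monomeric profile on both instruments. Our policy costs additional mice and has never been formally compared with others.

2. Keep the whole affinity-purified pool. The activity could conceivably reside in trace aggregates, which isolating the monomer would remove.

3. Immunize about six mice each with fusion and unfused domain. Equalize boundaries, tags, purification, endotoxin, dose and adjuvant so that the peptide is the only variable.

4. Judge by titers and neutralization following prime and boost, because each new construct must demonstrate its own benefit. Slightly slower receptor release and prolonged lymph node residence can expose differences invisible to sizing, but are not proven ranking tools.

5. Adjust and repeat when both groups fail, saturate or spread widely, since such results cannot separate them.

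6. Retire the fusion if sound data exclude a useful gain. If it clearly wins, verify a second batch and adopt it, retesting whenever the purification is modified.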